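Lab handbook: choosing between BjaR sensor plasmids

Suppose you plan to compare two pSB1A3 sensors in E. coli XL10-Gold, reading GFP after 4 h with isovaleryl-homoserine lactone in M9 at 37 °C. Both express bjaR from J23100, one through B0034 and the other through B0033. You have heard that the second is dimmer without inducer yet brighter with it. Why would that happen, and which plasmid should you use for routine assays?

What you have heard is correct. The B0033 plasmid leaks about ten times less and reaches about four times the output, and both effects result from making less BjaR. The lower leak is understood: BjaR can activate its promoter without inducer, so reducing it quiets the blank. The mechanism behind the higher output is unsettled. Cells may have more resources left for GFP, or surplus BjaR may obstruct transcription in a more specific way.

1. **Use B0033 and an ATG start for bjaR.** This gives induction on the order of a hundredfold. The intuitive choice, B0034, gives only three- to fourfold.

2. **Keep GFP translation identical in both plasmids.** The benefit comes from limiting the activator, and weakening the reporter would throw signal away.

3. **Consider your lowest sample concentration.** B0033 shifts the EC50, the dose giving a half-maximal response, about fourfold higher. For trace samples, add S107R to BjaR, which lowers it about sixfold to less than 1 nM and changes nothing else in the response.

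4. **Read fluorescence and optical density at zero, working and saturating inducer.** These show the leak, the useful signal and the maximum, corrected for growth.

5. **Run the B0034 plasmid, a bjaR knockout and reporter-free cells alongside.** They give you the starting performance, the BjaR-independent background and autofluorescence. If the knockout exceeds autofluorescence, look for that leak elsewhere, such as the reporter promoter.

6. **Write up the result as an effect of weaker bjaR translation.** Present resource relief only as a possibility, since these readings cannot distinguish the explanations. Likewise, B0033's rating of about 1% is nominal and does not tell you how far BjaR protein falls.

Adopt the B0033 plasmid for routine work, and use its S107R version whenever inducer is scarce.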